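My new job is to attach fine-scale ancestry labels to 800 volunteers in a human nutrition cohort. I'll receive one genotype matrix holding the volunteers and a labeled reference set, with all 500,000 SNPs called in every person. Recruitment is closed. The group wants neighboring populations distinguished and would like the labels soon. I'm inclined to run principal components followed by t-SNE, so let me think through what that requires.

A rushed answer could go wrong by assuming that a trained neural encoder must give better labels than an ordinary embedding. For fine distinctions among completely genotyped people, t-SNE and UMAP beat the contrastive encoder on accuracy and are far quicker.

When would I need to change course? The trouble comes with incomplete new samples. If simulated chip gaps cover 20% of markers and are filled with the most frequent genotype, those two methods lose around half their accuracy. An encoder trained on both flipped and masked genotypes barely suffers. But my matrix has no holes, and no later batch is coming. I also remember that flipping greatly outperforms masking for dog clades, but that choice only arises if I am training an encoder.

So my steps are the ordinary ones.

1. I'll code the genotypes as allele counts and confirm that the reference labels are at the level of detail the group wants.
2. I'll hide the labels of some reference individuals from each population, so that I have known answers to score against.
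3. I'll compute principal components and run t-SNE on the leading ones. Standard t-SNE doesn't place new points on an existing map, so I'll embed references and volunteers together, without using any labels.
4. I'll classify each hidden reference by its three nearest labeled neighbors and record which populations get confused.
5. I'll repeat the embedding with different seeds to see how much the accuracy and the individual assignments move.
6. I'll restore the hidden labels, assign the volunteers by the same neighbor rule, and report the estimated accuracy and its spread alongside their assignments.

Nothing about this cohort calls for the encoder's tolerance of missing markers, and I would pay for it in both time and accuracy. I'm going ahead with principal components and t-SNE.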